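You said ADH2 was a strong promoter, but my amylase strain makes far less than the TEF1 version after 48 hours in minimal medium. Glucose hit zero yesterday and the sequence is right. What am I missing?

Most likely ADH2 is a poor fit for this culture, and I should have qualified my advice. It is strong in cells grown on ethanol alone, but can be far weaker after glucose runs out in minimal medium, even with buffering. The reason is uncertain, but it may switch on too late, when protein synthesis has already slowed, whereas TEF1 was producing throughout growth. Before rebuilding, check the culture's pH, along with ethanol and whether OD has risen since yesterday.

1. If ethanol remains and OD is flat, growth on ethanol is poor. Unbuffered minimal medium often falls below pH 3, and supplements or oxygen can run short. Use 100 mM MES at pH 6, add 1% casamino acids if your selection allows (fine for URA3 or TRP1), and fill baffled flasks to only 10%. Failure to grow on a glycerol plate would mean a respiratory defect, so pick another clone.
2. The enzyme may be dying as it is made. Many amylases are unstable in acid, and ADH2 delivers yours when the medium is at its worst. Incubate some active TEF1 supernatant in the spent ADH2 medium for a few hours, against a buffer control. If activity drops, buffer as above and add about 1 mM calcium chloride.
3. If OD is still climbing, sample again at 72 and 96 hours. The strain has had only about a day of expression, though waiting alone may not close the gap.
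4. If ethanol is gone too, the cells have run out of carbon. Add 1% ethanol daily, since a dose of glucose would repress the promoter again.

You can test much of this today by splitting the culture four ways: untouched, buffered to pH 6, buffered with ethanol, and buffered with ethanol plus yeast extract and peptone. Compare activity per OD tomorrow.

For the next run, include both strains in YPD with 1% glucose for 72 hours, where ADH2 can work well, checking plasmid retention if relevant. If it still loses there, or you must use plain minimal medium, go with TEF1. If you need late expression in minimal medium, try SSA1 for a 48 hour harvest or HXT7 for 24 hours, since both start rising before glucose is gone. Compare their amylase titres with TEF1, and check early leakiness with SSA1, which also responds to stress.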